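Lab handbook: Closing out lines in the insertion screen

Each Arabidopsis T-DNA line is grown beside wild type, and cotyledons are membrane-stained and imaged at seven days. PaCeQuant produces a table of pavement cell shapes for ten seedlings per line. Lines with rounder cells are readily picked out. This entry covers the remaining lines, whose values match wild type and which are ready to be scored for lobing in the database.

1. Inspect outline overlays before scoring. Segmentation can skip large, heavily lobed cells, hiding increased lobing while rounder lines remain obvious. Retesting the table preserves this bias.
2. Blind to genotype, hand-outline every complete, focused cell touching each image's diagonal, so software cannot determine the sample.
3. Compare area, circularity and solidity with wild type by both methods, using seedlings as replicates. Prefer hand outlines if results conflict or detection depends on shape, since they include skipped cells.
4. Enter "unchanged" only when the hand-outlined confidence interval excludes a meaningful effect, because overlap alone settles nothing.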